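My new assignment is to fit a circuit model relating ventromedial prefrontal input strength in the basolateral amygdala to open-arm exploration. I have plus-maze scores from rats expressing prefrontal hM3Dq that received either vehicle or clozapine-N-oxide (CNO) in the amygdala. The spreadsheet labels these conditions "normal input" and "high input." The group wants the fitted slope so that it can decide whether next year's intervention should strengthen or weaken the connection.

Ordinarily I would assign CNO a weight above one and fit the slope, but that assumes a direction nobody measured. Terminal hM3Dq can suppress transmission, and for this connection in slices, a weight near two-thirds is a better first guess. That would reverse my slope and our recommendation. The evidence is slight and labs differ, so I cannot simply swap labels either.

I will request amygdala slices, free of prefrontal cell bodies, from rats expressing channelrhodopsin with and without hM3Dq. We need submaximal light-evoked currents near 100 pA, recorded at −70 mV in picrotoxin. We will compare five stable baseline minutes with the final five in 10 μM CNO, testing 100 × (CNO − baseline)/baseline two-sidedly. Currents should hold steady in rats lacking the receptor.

The measured CNO-to-baseline ratio will become my tentative weight, with the caveat that intact animals may differ. I also need locomotion scores and receptor-free behavioral controls given each treatment. Until then, I will rename the column "CNO" and leave the recommendation open.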